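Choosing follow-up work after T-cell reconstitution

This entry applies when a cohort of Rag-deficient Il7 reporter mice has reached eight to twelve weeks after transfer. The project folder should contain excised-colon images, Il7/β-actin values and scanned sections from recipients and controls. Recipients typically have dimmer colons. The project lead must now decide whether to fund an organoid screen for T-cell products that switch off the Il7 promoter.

The images arise from light summed over all producers, while qPCR divides Il7 by reference RNA that comes largely from those same epithelial cells. Epithelial loss therefore dims images but mostly cancels in qPCR.

1. Quantify crypt height, Ki67 and producers per colon first. T cells consume the IL-7 that maintains hyperplasia, so dimming may need no promoter inhibitor.
2. Divide relative light by relative producer number. This estimates activity per cell, which is what the screen would target.
3. Compare that estimate with Il7/β-actin. Both can rise, apparently because consumption weakens IL-7 receptor-dependent repression of the gene.
4. Examine sections for colitis, because leukocyte RNA can lower the ratio and imitate repression.
5. Defer the screen if both measures rise, because there is then no sign of the presumed inhibition. Test consumption instead with receptor-deficient T cells, confirming engraftment. They should leave hyperplasia in place.
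6. Repeat the comparison in another cohort before committing funds, since results are inconsistent between labs. If both measures fall without colitis, confirm repression with nascent RNA from sorted producers.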